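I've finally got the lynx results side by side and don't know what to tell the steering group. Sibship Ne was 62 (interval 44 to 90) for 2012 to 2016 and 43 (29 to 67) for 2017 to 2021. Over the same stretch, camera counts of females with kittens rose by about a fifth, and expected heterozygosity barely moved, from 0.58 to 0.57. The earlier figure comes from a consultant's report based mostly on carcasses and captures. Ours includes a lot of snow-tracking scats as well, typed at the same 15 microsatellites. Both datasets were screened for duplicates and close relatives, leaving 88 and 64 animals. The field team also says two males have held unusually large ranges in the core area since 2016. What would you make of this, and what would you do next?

I'd tell the steering group that these results don't establish a decline, and that both estimates need redoing. The main problem is the screening for close relatives. Sibship Ne is calculated from how often siblings occur in the sample, so removing them can leave a number that largely reflects the filter and sample size. Your estimates are 0.70 and 0.67 times the number of animals retained, which fits that worry. The intervals also overlap widely.

First, confirm what was removed, and over what distance, and get the consultant's unscreened genotypes. You'd expect removing kin to raise Ne, but in densely sampled populations, screening beyond a home range can lower it, possibly by discarding neighbouring breeders. A wider screen on your side could therefore mimic a decline.

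Restore the relatives, merge only true duplicates, and run both periods with identical COLONY settings, both sexes polygamous and three seeds. The distance effect is uncertain for lynx, so repeat both with first-degree kin thinned within half, one and two home range widths, checking against a demographic Ne if breeding records allow. Use comparable birth cohorts where ages allow, with older animals as candidate parents. Subsample to equal size and similar coverage, and cross-check with LD in NeEstimator. If the old genotypes are unavailable, report your period alone as the baseline.

Next, check the scats. Allelic dropout can turn one lynx into two apparent siblings, and snow tracking can oversample mothers with kittens, both lowering Ne. Require heterozygotes to appear twice and homozygotes three times, recheck genotypes differing at only one or two loci, and rerun without scats if enough animals remain.

The two males could be causing a real drop, because Ne can fall while numbers rise if a few males sire most kittens. Large ranges don't prove that, so run paternity on the restored data and compare their share of offspring with the top males' share earlier. Your screening may have removed exactly those half-sibs.

The camera counts suggest more breeding females, provided effort was similar. Stable heterozygosity offers little reassurance, since an Ne near 50 loses only about 1% per generation.

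For the meeting, I'd say: "Breeding females appear to have increased. Effective size is probably small enough to be a concern, but we can't yet say whether it has changed. We are reanalysing both periods and testing whether two males dominate breeding."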